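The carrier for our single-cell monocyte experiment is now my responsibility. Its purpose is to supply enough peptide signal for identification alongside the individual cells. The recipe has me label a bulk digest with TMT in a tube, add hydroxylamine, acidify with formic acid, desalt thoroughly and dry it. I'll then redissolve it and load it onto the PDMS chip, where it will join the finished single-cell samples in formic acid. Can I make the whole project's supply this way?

Yes, I can. What I have to check with a PDMS device is whether hydroxylamine and formic acid will be together inside it, since that pairing brings bubbles and darkened channels. It's why a quench performed in the chambers calls for roughly an hour with Tris before acid is added.

Following the carrier through its recipe, I see that it encounters both reagents in a tube and is then thoroughly desalted. The peptides stay on the sorbent while the hydroxylamine washes away. What reaches the chip is cleaned, labeled peptide, so the formic acid waiting there is no reason to change how I quench the carrier.

I'll label the bulk digest, use our regular hydroxylamine addition and incubation, and acidify. I'll complete all the desalting washes, elute, divide the eluate into aliquots and dry them. On each run day I'll redissolve one for loading. The whole batch will be made by the existing tube recipe.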